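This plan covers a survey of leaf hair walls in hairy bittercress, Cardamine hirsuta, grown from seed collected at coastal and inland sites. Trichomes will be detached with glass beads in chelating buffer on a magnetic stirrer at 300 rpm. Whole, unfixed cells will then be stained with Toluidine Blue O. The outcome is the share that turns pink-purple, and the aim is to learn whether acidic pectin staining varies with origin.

Stain for about an hour initially, and settle the final time with a pilot. In Arabidopsis, the customary 5 minutes colours most vortexed trichomes but leaves most stirred ones clear or faint, although these stain within an hour. Less injured cells probably admit dye more slowly, so a short stain could disguise differences in fragility as differences in pectin. The evidence is qualitative, and bittercress needs its own timing.

1. Keep stirring speed and duration identical throughout.
2. Combine 20 µL of rinsed suspension with 20 µL of 0.02% (w/v) aqueous dye in closed tubes, in the dark at room temperature.
3. Examine coastal and inland material at 5, 30, 60 and 120 minutes, with vortexed trichomes as a positive control.
4. Adopt one time at which the stained fraction has levelled off in both.
5. Report pink-purple, blue-green, mixed and faint/unstained counts as fractions of all trichomes examined, since excluding pale cells could select for damage.

Widespread paleness will prompt longer staining before any conclusion about pectin.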